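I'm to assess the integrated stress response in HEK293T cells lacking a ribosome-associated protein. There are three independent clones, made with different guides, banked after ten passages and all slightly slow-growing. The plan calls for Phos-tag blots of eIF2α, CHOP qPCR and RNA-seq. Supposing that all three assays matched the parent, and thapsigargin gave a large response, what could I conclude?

Clonal quirks are the first thing a reviewer would raise, but three clones from different guides make them unlikely. My concern is that the cells will have lived with the defect for weeks before I look, and familiar challenges tend to provoke less than new ones. Poorly coordinated mice can score normally on a rotating rod after previous sessions, possibly by learning to compensate.

Ten passages could have given my cells their own chance to adjust. One feedback process might flatten all three readouts, so their agreement could tempt me to exclude a pathway that is running. Mild activation can hide this way in K562 knockouts, though here I can only suspect it.

I could report unchanged markers, with low-level activation still possible, since thapsigargin tests only the top of the range. To go further, I'll measure ATF4 translation by flow cytometry over four days, with a red reporter behind its two upstream open reading frames and GFP from a separate, matching promoter. Real activation should lift red/GFP in every clone, and should yield both to re-expression and to ISRIB, which I'll titrate around 500 nM for 24 hours.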